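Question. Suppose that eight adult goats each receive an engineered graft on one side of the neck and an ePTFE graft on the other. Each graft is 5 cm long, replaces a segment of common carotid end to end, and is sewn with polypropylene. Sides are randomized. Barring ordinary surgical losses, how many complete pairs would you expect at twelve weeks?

Model answer. Operating on both sides raises the possibility of losing a route and its backup together. With carotid-to-jugular grafts, either material can narrow both jugulars within about four weeks, causing brain edema and loss of the goat. Results vary between labs, so users of that model should prefer one graft and check both veins by imaging.

That injury, however, begins where a graft empties into a vein. These grafts join artery to artery, so there is no venous anastomosis, and both jugulars go on draining the head normally. Expect about eight pairs. Keep the bilateral design, follow patency as usual, and compare the materials within each animal.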